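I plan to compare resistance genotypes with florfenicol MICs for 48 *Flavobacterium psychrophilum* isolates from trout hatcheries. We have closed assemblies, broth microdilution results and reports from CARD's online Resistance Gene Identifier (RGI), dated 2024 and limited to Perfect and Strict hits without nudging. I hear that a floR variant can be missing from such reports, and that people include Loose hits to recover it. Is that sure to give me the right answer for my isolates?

It will display that variant under the online RGI of 2023 and 2024, but it may not account for every raised MIC. The variant is full length and about 99% identical to CARD's FloR protein, yet its bitscore falls about 1% below the cutoff of 750. RGI therefore classes it as Loose, and reports like yours omit it. Another release or allele could behave differently, so work in this order.

1. Take a public assembly carrying the 413-amino-acid variant. Run it with your usual settings, then through `rgi main` with `--include_loose`, and then through ResFinder. Record the software and database versions.

2. If only the last two runs find floR, rescreen all 48 assemblies, trying Loose hits first. If your current setup already recovers the variant, its Perfect and Strict output is adequate for that variant, and you can use it to replace the 2024 reports.

3. Sort the Loose hits by identity. Expect roughly a hundred per genome below 70%, well apart from the match you want. Reasonable opening filters, which you may need to adjust, are at least 80% protein identity and 80–120% of the reference length.

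4. Confirm that each surviving alignment spans most of the reference, and compare its bitscore with the cutoff to see how narrowly it failed.

5. Run ResFinder on the same assemblies. Keep imperfect matches, since this variant is reported as one.

6. Set the calls beside your MICs. The variant probably causes high-level resistance, judging from its association with that phenotype and its likeness to known FloR, but two tools agreeing supports only the presence of the sequence. Mildly reduced susceptibility also occurs with no floR detectable by either tool, so do not relax the filters just to explain such an isolate.

Start with the known carrier, and enter no isolate as floR-negative on the strength of the 2024 reports.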